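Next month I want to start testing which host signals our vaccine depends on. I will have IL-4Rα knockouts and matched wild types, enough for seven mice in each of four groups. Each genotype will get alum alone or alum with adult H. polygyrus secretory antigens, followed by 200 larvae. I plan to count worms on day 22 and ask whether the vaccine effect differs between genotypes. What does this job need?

My analysis needs an unvaccinated baseline for each genotype, so I should ask whether both will be there on day 22. The case I know where one disappears involves impaired monocyte recruitment. Adjuvant-only CCR2 knockouts on C57BL/6 die or have to be culled with gut bleeding 7–9 days after this challenge. Clodronate depletion can cost even vaccinated mice. For either of those, I would pilot survival before choosing my comparison.

My mice lack IL-4Rα, though. That receptor does affect macrophage activation, but the four-group design is known to work with this deficiency, and I am giving no depleting drug. I have no reason to drop a group, reduce the dose or bring the count forward.

First, I will confirm genotypes, match ages and sexes, and randomise mice to vaccine or alum within each genotype. I will spread treatments across cages so that a cage effect cannot pass for protection.

Second, I will immunise everyone on the same schedule and challenge from one larval batch, mixing the suspension between doses and alternating among groups.

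Third, I will carry out the ordinary welfare checks and apply the humane endpoints in our protocol.

Fourth, on day 22 I will count luminal adults from coded samples and look for worms remaining in the intestinal wall. The alum-only wild types will tell me whether the infection took.

Fifth, I will fit a count model, probably negative binomial, with genotype, vaccination and their interaction. The knockout controls matter here, because losing the receptor may change the burden even without vaccination. I will show individual counts, with the numbers challenged and analysed.

I am going ahead with all four groups at 200 larvae.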